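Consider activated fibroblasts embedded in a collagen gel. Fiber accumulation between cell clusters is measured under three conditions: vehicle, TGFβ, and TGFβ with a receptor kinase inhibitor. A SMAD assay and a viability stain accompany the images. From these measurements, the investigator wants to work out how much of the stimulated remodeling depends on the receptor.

Call the three signals C, T and D, respectively. Suppose a dose blocks a fraction b of the TGFβ response and adds remodeling s of its own. In a simple additive approximation, D = C + (1 − b)(T − C) + s. Rearranging gives the measured inhibition:

(T − D)/(T − C) = b − s/(T − C).

Silent SMAD suggests that b is near one, but neither SMAD nor viability constrains s. If s approaches T − C, complete receptor blockade looks like no inhibition. LY2109761 can behave this way, suppressing remodeling near 2 µM while stimulating it through MEK–ERK at 20 µM.

Two requirements follow. First, reveal s by comparing inhibitor alone with vehicle. Second, vary the dose, because b levels off while s can keep growing, making D U-shaped. Use threefold steps from 0.25 to 20 µM with matched solvent, and do not force a monotonic fit. Select the lowest nontoxic dose that suppresses remodeling and SMAD without elevating ERK activity. Additivity is only a convenience, and the dose window has narrow support, so measure it in each system.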